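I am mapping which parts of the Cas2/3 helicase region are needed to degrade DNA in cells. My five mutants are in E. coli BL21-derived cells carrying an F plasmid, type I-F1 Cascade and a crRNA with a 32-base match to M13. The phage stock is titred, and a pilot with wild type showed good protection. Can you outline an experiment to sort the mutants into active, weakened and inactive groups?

Most people would first count M13 plaques with targeting and non-targeting crRNAs. That could put all five mutants in the active group, since Cascade of this subtype can stop M13 by binding alone. Base your classification on plasmid transformation.

1. Prepare wild type, the mutants and a strain expressing Cascade and crRNA without Cas2/3. Add a nuclease-dead variant if available.
2. Clone the complete protospacer and its PAM into a compatible multicopy vector. Transform each strain separately with this and with a non-target vector.
3. Plate serial dilutions with inducer, selecting for all plasmids. Perform at least three independent experiments.
4. Calculate interference = (non-target colonies per µg) / (target colonies per µg).

The strain lacking Cas2/3 sets your baseline, because Cascade itself appreciably reduces target transformation. First check that wild type stands well above it relative to scatter. Mutants matching wild type are then active, those clearly between the controls are weakened, and those at baseline have no detectable activity. Colonies are an indirect measure, so confirm the important assignments with purified proteins.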